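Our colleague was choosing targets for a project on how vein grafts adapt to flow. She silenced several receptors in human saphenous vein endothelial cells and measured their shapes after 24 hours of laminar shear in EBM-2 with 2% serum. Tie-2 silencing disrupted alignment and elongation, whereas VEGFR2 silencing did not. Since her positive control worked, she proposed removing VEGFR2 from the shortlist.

VEGFR2 should stay until it has been tested in M199. Her pattern is just what umbilical vein cells give in low-serum EBM-2, where shear phosphorylates VEGFR2 but remodeling does not depend on it. Those same cells need the receptor to align and elongate in M199, even without growth supplements. They need Tie-2 in both, so a successful Tie-2 control cannot rule out a hidden VEGFR2 requirement.

She should divide each donor's control, VEGFR2-silenced and Tie-2-silenced cultures between the two bases, keeping serum at 2%. After four hours of adjustment, all should receive 15 dyn/cm² for a day. Ellipses fitted to over 500 junctional outlines, drawn from at least five fields, will give each channel's aspect ratio and its parallel and perpendicular shares. The deciding analysis is whether medium and silencing interact.

This behavior has limited support even in umbilical cells and is unconfirmed in saphenous cells. If well-depleted cells remodel normally in both bases, she will have much better grounds for dropping the target, though that would not settle its role in living grafts.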